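A measurement responds to everything delivered with the analyte. When some of that material hinders detection, supplying more sample may weaken the signal, while standards in clean liquid go on performing perfectly.

Plasma analysed by mass spectrometry offers an example. Certain polar amino acids are detected as sodium-bound ions, yet removing most of the sodium can strengthen their signals. The probable explanation is that abundant sodium suppresses ionisation, and a little suffices to form the ions.

Cat faeces offer another. Inhibitors can survive automated DNA extraction and conceal parasites from PCR. Washing the faeces with chloroform and methanol beforehand reduces the interference. Both measurements improve when something is taken away.

**Worked case**

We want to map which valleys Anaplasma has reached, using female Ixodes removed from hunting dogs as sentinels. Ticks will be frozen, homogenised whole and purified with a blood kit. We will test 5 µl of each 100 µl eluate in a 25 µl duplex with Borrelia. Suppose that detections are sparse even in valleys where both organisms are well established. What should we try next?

The obvious move, doubling the template, also doubles whatever came through the column. If that material acts as the sodium and faecal inhibitors do, more reactions will fail, and affected valleys will be mapped as clear.

Extracts of host-collected ticks can inhibit at 5–10 µl, however little the tick has fed. Typically one or both targets vanish in particular extracts while other reactions keep normal Cq values. The inhibitor is unknown, so the faecal wash cannot be assumed to work, and experience varies between laboratories.

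Try less extract. Select 40–50 negatives across feeding stages, add both targets to the master mix, and test 2, 5 and 10 µl against a spike-only control. Record outright failures for each target and require none. If 2 µl passes, repeat all negatives there in duplicate, adding wells if very light infections matter.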